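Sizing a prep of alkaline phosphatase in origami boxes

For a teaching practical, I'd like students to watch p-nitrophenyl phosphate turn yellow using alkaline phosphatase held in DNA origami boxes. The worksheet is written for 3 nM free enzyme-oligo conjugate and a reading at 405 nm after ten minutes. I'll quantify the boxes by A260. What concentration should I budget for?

Compare a small batch of boxes with the free conjugate in the practical's own buffer and substrate, and budget from their activities. With HRP, loaded origami can be far slower or faster than equimolar free enzyme, and labs differ on the direction. Those numbers won't give you a phosphatase factor, and A260 counts a box whether or not it holds working enzyme.

Plate loaded boxes at about 0.3–120 nM, including 3 nM. Add reference wells of 3 nM conjugate mixed with boxes that have no capture strands. Also include captureless boxes that have been through loading and purification. If those turn appreciably yellow, clean up your prep again.

Subtract blanks and use initial slopes from the range where doubling the concentration doubles the rate. Then calculate:

r = (box slope per nM) ÷ (conjugate slope per nM).

Try 3/r nM and confirm the yellow at ten minutes. Multiply that concentration by the total reaction volume for the class, add enough for reruns and purification losses, and make that much.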